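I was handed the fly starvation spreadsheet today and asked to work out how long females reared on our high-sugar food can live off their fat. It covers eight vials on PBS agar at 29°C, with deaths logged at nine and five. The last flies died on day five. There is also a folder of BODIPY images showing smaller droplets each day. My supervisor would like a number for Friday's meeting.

Smaller droplets don't tell me the fat ran out. PBS can shorten survival itself, so my number could be days too low. Friday's figure gets labelled "survival on PBS".

I'll pour 2% agar with just the salts, trace metals and buffer from the holidic recipe, at their usual concentrations. I should book the incubator for ten days or more and keep dissecting for at least a week, or I'll miss the late lipid shifts. The evidence is slim, so I'll include fresh PBS vials and check what triglyceride and glycogen remain in moribund flies.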